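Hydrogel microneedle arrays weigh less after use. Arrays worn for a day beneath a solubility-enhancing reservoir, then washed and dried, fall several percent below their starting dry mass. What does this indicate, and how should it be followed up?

Most likely, soluble material has washed out. Hydrogels contain uncrosslinked polymer, plasticiser and salts that can easily account for several percent, so the loss alone does not demonstrate deposition in skin. Work through the causes in this order:

1. Measure ordinary leaching by soaking unused arrays in buffer for 24 hours, then washing and drying identically. A matching loss explains the result, and prewashing or a fuller cure should reduce it.
2. Check residual moisture by drying untouched arrays to constant mass. Correct the starting weights for any water lost.
3. Test the reservoir by soaking arrays in its excipients at realistic concentration and pH. Extra loss suggests enhanced extraction or crosslink cleavage, especially with alkaline ingredients and ester crosslinks. Greater reswelling in plain buffer supports cleavage, which calls for a milder reservoir.
4. Inspect worn arrays microscopically for missing tips or edges, and unwiped skin for fragments. Reservoirs rich in hydroxypropyl-β-cyclodextrin can make Gantrez/PEG needles shed their tips in skin. If that is your pairing, repeat with glucose replacing the cyclodextrin. Breakage only with cyclodextrin calls for another hydrogel, such as PVA/PVP crosslinked with citric acid. Other breakage calls for gentler removal or a tougher formulation.

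Use at least three arrays per group from one batch, and remember that retained drug or excipient can mask losses. If worn arrays still lose more than controls, assay the washings, spent reservoir and ex vivo skin for polymer before claiming that nothing is left behind.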